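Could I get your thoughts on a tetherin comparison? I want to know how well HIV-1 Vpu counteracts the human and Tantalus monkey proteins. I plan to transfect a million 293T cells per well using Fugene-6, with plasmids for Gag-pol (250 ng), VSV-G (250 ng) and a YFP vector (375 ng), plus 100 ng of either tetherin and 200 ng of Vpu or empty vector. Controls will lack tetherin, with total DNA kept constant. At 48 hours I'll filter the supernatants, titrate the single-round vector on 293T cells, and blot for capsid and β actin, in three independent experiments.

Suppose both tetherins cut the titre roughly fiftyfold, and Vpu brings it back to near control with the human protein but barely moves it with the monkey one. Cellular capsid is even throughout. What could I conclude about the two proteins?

Tetherin anchors one end in the budding virion's membrane and the other in the cell's, holding finished particles at the surface. Because it acts on the membrane, it can restrict viruses that its host species has never met. Vpu is much more selective. It must bind tetherin through their transmembrane helices to remove it from budding sites, so a few amino acid differences can prevent antagonism while leaving restriction intact.

Your 293T cells have little tetherin of their own, and the vector is single-round, so the titre mainly reflects release from the transfected cells. Even cellular capsid argues against differences in transfection or Gag production. The matching fiftyfold drops also show that both tetherins are functional and impose a similar block, so Vpu faces a comparable task with each. Rescue with the human protein confirms that your Vpu works at this dose.

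You could conclude that both proteins restrict HIV-1 vector release, but that this Vpu efficiently counteracts human tetherin while Tantalus tetherin is largely resistant under these conditions. Report the fold rescue for each across the three experiments, which would be approaching fiftyfold for the human protein and close to onefold for the monkey one. Transmembrane sequence differences are the likeliest explanation, and swapping that region between the proteins would be the natural way to map the resistance.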